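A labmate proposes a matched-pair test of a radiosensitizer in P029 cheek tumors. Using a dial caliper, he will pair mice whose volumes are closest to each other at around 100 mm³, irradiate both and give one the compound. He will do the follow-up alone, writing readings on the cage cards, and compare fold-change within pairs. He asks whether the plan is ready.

These volumes come from closing jaws around a cheek, probably including normal muscle. In irradiated P029 mice, with one measurer seeing earlier entries, 100 mm³ is often almost nothing on CT, and only about 60% of CT change registers. Matching readings needn't mean matching tumors. Someone blind to implantation and cage cards should measure shuffled vehicle-injected and pairing-stage mice twice, reshuffling between rounds and noting zero when nothing is palpable. He should enroll by caliper only if those groups separate reproducibly, and verify baselines by imaging before computing fold-change.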